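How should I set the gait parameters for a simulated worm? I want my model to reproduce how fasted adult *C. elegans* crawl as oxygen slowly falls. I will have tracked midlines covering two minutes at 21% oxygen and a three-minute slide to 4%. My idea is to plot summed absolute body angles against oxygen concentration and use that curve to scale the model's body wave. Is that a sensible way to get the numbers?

Separate each posture into undulation and turning before you fit anything. When fasted adults crawl forward through that decline, undulation falls and turning rises, yet total bending moves only a little. A body wave scaled to the total would keep nearly the same gait while your real worms were changing theirs.

To make the split, turn every dependable midline into 24 signed angles, dropping coils that the tracker cannot resolve. Run principal component analysis on pooled wild-type frames to get the eigenworms, and hold that set fixed for baseline and ramp. Remove each angle's time average, project onto the eigenworms, reconstruct with the first two, and return the averages. You now have the undulation posture. Subtract it from the measured posture, angle by angle, for the turning posture.

For each frame, total the absolute angles of the undulation, turning and measured postures separately. The two mode amplitudes generally won't sum to the measured one, so don't impose that in your model. Keep forward crawling only, and average all three in matching time bins through baseline and ramp. Do this per worm, and take your error bars across worms.

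Use the undulation curve as the target for your body wave and the turning curve as the target for the remaining body shape. Turning amplitude rises with path curvature, but it is not a heading change or a turn frequency.

You may wonder whether this is sure to work. For fasted adults crawling forward on your ramp, you can rely on the split to expose opposing changes that the total largely hides. The explanation is less certain: cancellation between two motor patterns is likely, but your fit needn't assume it. If you later model swimming or fed worms, the same masking isn't established there, so measure all three afresh. For the present model, pass the simulated postures through the same eigenworms and tune them to match all three curves.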